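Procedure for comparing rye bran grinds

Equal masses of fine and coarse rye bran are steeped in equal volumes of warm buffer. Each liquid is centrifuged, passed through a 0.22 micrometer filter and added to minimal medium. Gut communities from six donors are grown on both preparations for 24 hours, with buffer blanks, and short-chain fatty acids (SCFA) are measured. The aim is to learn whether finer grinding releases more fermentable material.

1. Confirm what entered the cultures. When bran stays in the tube, its particles may modestly raise SCFA apart from feeding, as inert beads can even after 24 hours in 5% glucose, with finer ones doing more. Experience differs among labs, so such designs need their own check with beads of several sizes and masses in fed medium. Here the bran was filtered out before inoculation, so proceed without beads.
2. Subtract each donor's buffer blank, because the inoculum and medium contribute some acid themselves.
3. Calculate fine minus coarse for each donor, and report the mean with a paired confidence interval. Pairing keeps differences between people from obscuring the effect of grinding.
4. Express yields per gram of bran steeped, since the question concerns how much each grind gives up.
5. Read a reliably higher yield from the fine extract as evidence that grinding released more fermentable material into solution. The bacteria never met the bran particles, so the ordinary interpretation stands.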